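A brain imager would naturally take activity that follows an option's value to be a value signal. However, confidence climbs with value and follows the same prefrontal activity. A regression without confidence silently sets its effect to zero, which can enlarge the value coefficient.

A microscopist measures protein association by how far a tag's fluorescence lifetime falls below a reference. Mutations can move that reference, for reasons unknown, so reusing the wild-type value misstates association. Both workers settle something in advance, and its error reappears as a finding.

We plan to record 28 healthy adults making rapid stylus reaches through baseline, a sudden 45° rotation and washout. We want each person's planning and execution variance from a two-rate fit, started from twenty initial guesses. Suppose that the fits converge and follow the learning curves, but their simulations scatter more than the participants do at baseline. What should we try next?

One variance per source is a decision that noise never changes, and a fit bound by it must compromise between quiet and noisy periods.

| Case | Settled in advance | Distorted result |
|---|---|---|
| Imaging | No confidence effect | Value effect |
| Microscopy | Common reference | Association |
| Reaching | Unchanging planning noise | Execution variance |

Early learning scatter is probably being spread over the session as execution noise, making people seem less precise than they are. No extra rating or control sample supplies the missing quantity, so change the model.

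Planning noise appears to rise with the magnitude of the fast state, x_f, and constant fits understate it. Keep slow planning variance at s² and make fast planning variance s² + κ²x_f². Also try execution variance σ² + λ²(previous error)², with κ = 0.

Expect AIC to be close. Subtract noise-free trajectories, calculate lag-one autocovariance in 21-trial windows, and compare the group average with identically processed simulations. Favour fast-state scaling if it climbs after rotation onset, and error-dependent execution noise if it drops.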